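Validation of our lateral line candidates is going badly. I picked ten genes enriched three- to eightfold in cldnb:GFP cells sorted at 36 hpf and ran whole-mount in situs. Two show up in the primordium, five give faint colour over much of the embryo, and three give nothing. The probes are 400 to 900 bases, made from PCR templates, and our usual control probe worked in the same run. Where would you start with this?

I'd start with what was in the sort. Besides the lateral line, cldnb:GFP labels skin, ear, olfactory epithelium and pronephros, so primordium cells are probably a minority of your GFP gate. The five faint, widespread patterns may well be real epidermal expression.

Look at those embryos at high power, or section a few, to see whether the colour is confined to the surface. Then check your enrichment list for krt4, krt5 and tp63 against cxcr4b, ackr3b and lef1, and look up all ten candidates in Daniocell and ZFIN. If skin markers are enriched, rerank the list, favouring genes that are higher in lateral line than epidermis in the atlas. That may rescue the screen without another sort.

If the colour runs through deeper tissue, probe background is the next suspect. Run sense controls for two of the five, titrate the probes from about 1 down to 0.2 ng/µl, and hybridise at 68 to 70°C with 0.2x SSC washes at the same temperature. Matching sense and antisense staining means background.

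The three blanks are probably scarce transcripts or failed probes, since your control only vouches for the procedure. Check absolute counts, because eightfold over almost nothing can still be undetectable. Sequence the templates, confirm that the promoter is on the reverse primer, and run the RNA on a gel. If all is well, develop for longer, continuing overnight at 4°C. Keep proteinase K light, as the primordium lies just under the skin and is easily damaged. For candidates you particularly want, use HCR with a GFP counterstain.

If reranking leaves too little, sort again from dissected trunks, ideally with a red krt4 reporter to exclude periderm or a red cxcr4b reporter to select double positives. Collect skin cells too, as they are the comparison you need.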